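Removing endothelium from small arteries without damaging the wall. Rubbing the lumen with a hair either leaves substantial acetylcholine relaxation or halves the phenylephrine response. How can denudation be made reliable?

Switch to air, which removes endothelium with less mechanical injury than rubbing. Cannulate one end, gently pass about 1 mL through the lumen over 30 to 60 seconds with the far end open, then flush with physiological saline and allow 30 minutes of recovery. Keep the outside submerged throughout. Optimize on spare segments, starting short and repeating only if relaxation persists.

Test each vessel before and after. Reasonable criteria are less than 10% relaxation to 10 µM acetylcholine, at least 80% of the original KCl contraction, and preserved nitroprusside relaxation. Use matched, submaximal tone, since excessive precontraction can hide surviving endothelium. Denudation usually maintains or increases phenylephrine sensitivity, so your halved response does suggest muscle damage.

For wire myography, you can pass the air before mounting and use an adjacent intact segment as the comparison. If you must rub, slacken the vessel, use a hair clearly narrower than the lumen, and retest after every few passes around the circumference.

If air fails, try perfusing 0.3% CHAPS for about 30 seconds and washing thoroughly, although its margin for muscle injury is narrow. When you only need to eliminate endothelial dilator pathways, combine L-NAME (100 µM), indomethacin (10 µM), apamin (100 nM) and TRAM-34 (1 µM) and leave the wall untouched.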